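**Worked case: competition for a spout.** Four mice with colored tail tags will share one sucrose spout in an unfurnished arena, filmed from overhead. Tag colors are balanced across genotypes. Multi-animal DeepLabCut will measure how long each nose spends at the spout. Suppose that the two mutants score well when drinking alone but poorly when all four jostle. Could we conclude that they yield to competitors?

A color that tracks badly might seem the obvious confound, but balancing the tags removes its link to genotype.

The harder problem is that crowding changes both the behavior and the difficulty of measuring it. Software that must group detected parts into individuals omits points where bodies overlap, probably because the grouping fails.

Here an omitted nose counts as time away from the spout. A mutant that pushes into the middle could thus be scored as retreating, so the conclusion would not yet follow. Further labeling does little for such omissions.

Because these mice are tagged and always in view, a single-animal project with separate parts for each individual can recover more correct points in the crush. Set `multianimal=False`, name every landmark by tag, as in `blue_nose`, and label all four mice in many jostling frames. On held-out scenes, calculate the fraction of hand-labeled noses that each mode places and identifies correctly, for each genotype. Recalculate spout time with the better tracker before interpreting it.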